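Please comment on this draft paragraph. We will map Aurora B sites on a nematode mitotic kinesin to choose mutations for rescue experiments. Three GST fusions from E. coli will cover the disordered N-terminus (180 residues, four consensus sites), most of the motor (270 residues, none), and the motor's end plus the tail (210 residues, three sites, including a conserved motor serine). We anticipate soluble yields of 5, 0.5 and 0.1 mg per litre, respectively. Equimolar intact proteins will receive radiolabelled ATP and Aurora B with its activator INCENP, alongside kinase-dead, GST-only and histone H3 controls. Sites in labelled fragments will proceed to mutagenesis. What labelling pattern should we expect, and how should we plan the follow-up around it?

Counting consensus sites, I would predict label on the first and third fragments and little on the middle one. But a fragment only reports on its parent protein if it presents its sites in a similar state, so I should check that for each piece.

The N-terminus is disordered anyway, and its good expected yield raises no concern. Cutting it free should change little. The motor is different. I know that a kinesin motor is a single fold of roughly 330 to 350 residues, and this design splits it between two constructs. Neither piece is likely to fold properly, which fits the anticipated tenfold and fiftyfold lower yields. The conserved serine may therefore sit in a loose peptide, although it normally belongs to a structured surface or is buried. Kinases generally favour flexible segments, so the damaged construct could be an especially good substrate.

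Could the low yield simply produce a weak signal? Equimolar loading matches the number of chains, but an intact band does not show that the kinase can reach their sites. A partial motor exposes hydrophobic core residues, so it could just as easily collapse or form soluble aggregates, and the very low yield points that way. All three sites might then be hidden. The kinase-dead and GST controls catch spurious label, and histone H3 shows that the enzyme works, but none would reveal this false negative. The draft would then discard the conserved serine for good.

I therefore expect strong N-terminal labelling, little in the middle, and a real risk that the third fragment is weak or blank even if its sites are authentic. Brightness will reflect accessibility and say little about importance in the worm.

I would add shorter, overlapping fragments around those three sites, removing as much of the broken motor core as possible while keeping each site's flanking residues. Kinase-dependent labelling of any version should advance the region, and a blank 210-residue fragment should be recorded as unresolved. The conserved serine stays a rescue candidate however bright the N-terminus is. Because trimming can expose a buried residue and mutation can damage the motor, I would seek its phosphorylation in native protein before attributing a failed rescue to Aurora B.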